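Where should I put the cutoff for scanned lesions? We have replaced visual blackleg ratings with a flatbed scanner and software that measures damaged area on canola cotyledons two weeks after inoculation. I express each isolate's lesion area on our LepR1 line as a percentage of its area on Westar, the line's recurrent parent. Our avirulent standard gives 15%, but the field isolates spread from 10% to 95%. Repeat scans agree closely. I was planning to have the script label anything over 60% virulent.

Lesion area depends on the host's genetic background as well as on recognition of the isolate, however precisely you measure it. Westar-derived plants can express LepR1 weakly enough that some avirulent isolates destroy much of the tissue. Dividing by Westar does not remove this effect, because it concerns how well the gene works, and it differs from one isolate to the next. Your standard may simply be one that stays contained. No cutoff on this line can be trusted to separate the high readings.

The main fix is to change the plants.

1. Obtain a homozygous line with LepR1 alone in a background that gives strong resistance, such as Topas, and confirm the seed lot's identity. Rerun your high and intermediate isolates on it.
2. Put every isolate on the matching parent too. Keep a visual rating for this check, and redo anything that does not pass about 8 out of 9 by two weeks.
3. Run several established avirulent isolates plus a virulent one. On the new line they should rate roughly 2–5 and over 8, respectively. Derive your area thresholds from their scans, separately for any other gene you add.
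4. Measure around 32 lesions from eight seedlings per treatment at both 10 and 14 days, using duplicate plants if scanning is destructive. Plot the individual lesions. Late collapse or a mix of small and large lesions hints at weakly expressed resistance. An earlier scan alone will not rescue the old line, since lesions may already be large.
5. Label an isolate virulent when its damage on the validated line approaches that on the parent. Label it avirulent when it is clearly contained there and the parent is fully diseased.

Until then, have the script return "undetermined" for those isolates, and make no claim that the gene has failed or held.

The evidence behind this comes from visual ratings of few isolates, and the mechanism is unknown, so there is no conversion factor for areas. Scan both LepR1 lines side by side to see the difference in your own system.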